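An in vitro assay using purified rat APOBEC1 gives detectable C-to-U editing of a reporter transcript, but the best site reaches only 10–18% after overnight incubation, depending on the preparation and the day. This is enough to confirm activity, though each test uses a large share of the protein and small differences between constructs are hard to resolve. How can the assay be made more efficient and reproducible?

The biggest gains will probably come from a better substrate, controlled salt and smaller reactions, since APOBEC1 alone edits RNA poorly.

1. For routine construct comparisons, use a fluorescent single-stranded DNA oligo with one C, preceded by T. Read deamination by uracil DNA glycosylase treatment, alkaline cleavage and a urea gel. This usually takes an hour and much less protein, but confirm the winners on RNA.
2. Shrink RNA reactions to 5 µL, with 10 to 20 nM RNA and about 1 µM enzyme, at 37 °C under a heated lid. That is ample for RT-PCR.
3. Place the target C in an unpaired, AU-rich region, and heat and snap-cool the RNA. With an apoB substrate containing the mooring sequence, adding purified A1CF or RBM47 can increase editing substantially.
4. Start at about 20 mM final NaCl, since even moderate salt can strongly inhibit the purified enzyme. This may not hold for every construct, so compare 20, 50, 75 and 150 mM at pH 6.5 and 7.5, with fresh DTT, RNase inhibitor and 0.1 mg/mL BSA. Sample at 1, 4 and 16 hours. If editing plateaus early and fresh enzyme restarts it, stability is limiting.
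5. Use concentrated, single-use protein aliquots, equal volumes of storage buffer and one DNase-treated RNA batch. A stock in 300 mM NaCl adds 75 mM at a quarter of the reaction volume, so dilute preparations can look less active. Run triplicates before the plateau, normalised to a reference preparation.

Finally, Sanger noise of a few percentage points could explain much of your spread. If that is your readout, barcoded amplicon sequencing will resolve smaller differences, even without more editing.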